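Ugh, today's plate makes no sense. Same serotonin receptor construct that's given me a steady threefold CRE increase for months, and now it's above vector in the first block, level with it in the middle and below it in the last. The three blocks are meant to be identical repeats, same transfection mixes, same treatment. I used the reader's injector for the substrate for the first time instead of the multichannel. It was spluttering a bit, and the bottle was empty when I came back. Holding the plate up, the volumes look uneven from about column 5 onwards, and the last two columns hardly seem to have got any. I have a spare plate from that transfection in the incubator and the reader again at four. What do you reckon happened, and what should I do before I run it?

The injector almost certainly drew air and then ran out of substrate. Delivery fell as it crossed the plate, so if your receptor wells come after vector within each block, they got progressively less and the ratio flipped. Exclude the whole plate, since even the first block may have had uneven shots. There is no reason to doubt the construct.

At four, I would go back to the multichannel, as this is your only spare. Check now that you have enough substrate for every well plus 10 to 20% for the reservoir, and that the spare's treatment will finish on time. Bring reagent and plate to room temperature, use your usual incubation, and check the levels before reading.

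If you need the injector for a flash substrate, allow for its priming and dead volume, often an extra 1 to 3 ml. Secure the inlet at the bottom of the bottle, tighten the fittings and prime until there are no bubbles. Test it with water first: ten 100 µl shots should weigh 1 g. If it still splutters with a full bottle, suspect a leak or blocked tip, and pipette and read a column at a time instead.

Flush the line soon in either case, before this run's substrate dries in it.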